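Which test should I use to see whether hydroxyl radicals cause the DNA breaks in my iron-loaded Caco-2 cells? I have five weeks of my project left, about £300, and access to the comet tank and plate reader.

Use your comet assay with hydroxyl radical scavengers, backed up by an iron chelator and catalase. No single test is specific, but this asks directly what causes the breaks and should fit your budget if you coat your own slides.

1. Start with DMSO at 0.5 and 1%, and dimethylthiourea at about 10 mM. Both enter cells, and protection by two different scavengers is more convincing than either alone. Add them 30 to 60 minutes before the damaging treatment and keep them present throughout.

2. Try deferoxamine at 100 µM to 1 mM for two to four hours, as it enters cells slowly. Add it after loading and washing, or you may simply block iron uptake. Compare with cells given the same recovery time without it. Protection implicates chelatable iron.

3. Add catalase at about 500 U/mL, with heat-inactivated enzyme as its control. Protection implicates peroxide, the other Fenton reactant, although a negative result says little because catalase stays outside the cells.

Spend week one choosing an iron dose that gives about 25 to 40% tail DNA with over 80% viability, and checking that the cells tolerate each inhibitor for the full exposure. Some scavengers can damage cellular DNA themselves and hide protection. This varies with the compound and cells, so check by comet too, and lower the dose of any that raises tail DNA on its own. Then run three independent experiments, leaving the final week spare. Include untreated cells, iron alone, each inhibitor alone and a peroxide positive control. Score 50 comets on each of two coded gels, and treat the experiment as your replicate. Keep harvesting cold and include deferoxamine in the washes so that released iron doesn't create breaks during processing.

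If all three approaches protect, you can say the damage is consistent with hydroxyl radicals from Fenton chemistry. If chelation works but the scavengers don't, report iron-dependent damage. That wouldn't exclude hydroxyl radicals, because iron bound to DNA generates them too close to be intercepted.

I'd use the plate reader for viability and skip DCFH-DA, which cannot identify the oxidant. Hydroxyphenyl fluorescein is more selective and would add supporting evidence if you can borrow some.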